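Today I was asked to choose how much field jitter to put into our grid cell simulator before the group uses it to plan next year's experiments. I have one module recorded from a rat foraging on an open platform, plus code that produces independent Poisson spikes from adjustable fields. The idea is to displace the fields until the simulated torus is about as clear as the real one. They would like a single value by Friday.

A quick fit could mistake my choice of time points for jitter. Random points weaken recorded tori and favor Poisson ones, so I would probably add too much. The most active points reverse that bias.

At each setting, I'll therefore run recording and simulation through one pipeline twice, using 15,000 random movement vectors and the 15,000 most active. I'll do likewise for a control whose rates share a rectified, mean-one oscillation at our recorded frequencies, which should track the recording. If the preferred jitter changes with the rule, I'll report that dependence with both values.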